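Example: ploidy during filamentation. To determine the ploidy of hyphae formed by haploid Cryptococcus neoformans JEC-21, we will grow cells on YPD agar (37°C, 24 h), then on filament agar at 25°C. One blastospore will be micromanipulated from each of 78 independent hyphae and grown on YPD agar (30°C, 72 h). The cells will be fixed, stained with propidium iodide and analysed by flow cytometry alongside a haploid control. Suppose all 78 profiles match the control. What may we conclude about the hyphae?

Ploidy is measured here in the descendants of each blastospore, after roughly 20 to 25 divisions, so a diploid that reverted during outgrowth could be scored as haploid. For that to explain the result, however, reversion would have to be nearly complete in every colony founded by a diploid. C. neoformans diploids can ordinarily be propagated as yeast on rich medium, and their usual route back to haploidy is meiosis in basidia, which growth on YPD at 30°C does not favour. Occasional mitotic chromosome loss would leave mixed or intermediate profiles, with substantial 2C and 4C peaks remaining. It would not give 78 clean matches to the control's 1C and 2C pattern.

Because blastospores bud mitotically from hyphae, they sample the hyphal nuclei. We may therefore conclude that the hyphae are haploid, and that diploidisation is not required for filamentation under these conditions. Finding no diploids among 78 independent hyphae puts their frequency below roughly 4%, at 95% confidence, among hyphae that yield viable blastospores.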